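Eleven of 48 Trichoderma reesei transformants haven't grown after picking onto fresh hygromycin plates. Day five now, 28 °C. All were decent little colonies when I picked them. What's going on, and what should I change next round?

Those eleven were most likely abortive transformants, which express hygromycin resistance from unintegrated DNA and then lose it. That's routine in T. reesei, and 37 survivors out of 48 is a good return.

They could also be escapes, especially if they came from crowded patches or a thin overlay. Colonies on your no-DNA control would point that way, in which case plate fewer cells and recheck the killing concentration. Less likely, the picks carried too little live mycelium, which is easy to do with colonies embedded in agar.

If you want to know, move the failed plugs onto plain PDA for three days. Growth there, followed by failure on hygromycin, means they were unstable or never resistant. No growth is less informative, since the drug may already have killed them. Otherwise, discard them at day seven.

Next round, keep the protocol and pick about a third more than you need, taking a small plug from the edge of colonies that are still expanding.

For the 37, sporulate on PDA, then streak for single colonies on hygromycin with 0.1% Triton X-100 to keep them compact. Do that twice before final PCR checks and stocks, since primary transformants often contain a mixture of nuclei. Expect to lose a few more along the way.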